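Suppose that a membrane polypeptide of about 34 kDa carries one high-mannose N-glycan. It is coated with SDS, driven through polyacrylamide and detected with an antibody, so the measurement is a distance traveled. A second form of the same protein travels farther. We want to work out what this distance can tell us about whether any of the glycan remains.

Let P be the polypeptide mass and G the glycan mass. Untreated protein weighs P + G. Endo H leaves one GlcNAc, giving P + 203 Da, while PNGase F gives essentially P.

The ratio 203/34,000, or 0.6%, suggests co-migration. Yet distance also depends on charge, shape and bound SDS, so the Endo H product can lag visibly.

Therefore, run both complete digests in adjacent lanes, with the unknown alongside. Evidence for such gaps is sparse, so require reproducible separation. With it, matching the lower standard supports zero sugars. Without it, one and zero remain indistinguishable.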